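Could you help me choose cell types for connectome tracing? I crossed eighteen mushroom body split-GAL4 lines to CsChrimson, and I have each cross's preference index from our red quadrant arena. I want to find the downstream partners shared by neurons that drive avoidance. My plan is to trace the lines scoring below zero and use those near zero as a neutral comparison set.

Your neutral set could contain avoidance neurons. Empty split-GAL4 flies carrying the effector can favor red light even when empty conventional GAL4 flies do not, so zero may mean aversion canceling attraction. Evidence for this is limited, so measure your own baseline before tracing.

Cross both empty hemidrivers to your CsChrimson stock and rerun your lines interleaved with them, matching retinal, rearing and light. Subtract the control mean from each line's mean. Trace lines with reliably negative differences after multiple-comparison correction. Call a line neutral only if its difference's confidence interval fits within a preset margin.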